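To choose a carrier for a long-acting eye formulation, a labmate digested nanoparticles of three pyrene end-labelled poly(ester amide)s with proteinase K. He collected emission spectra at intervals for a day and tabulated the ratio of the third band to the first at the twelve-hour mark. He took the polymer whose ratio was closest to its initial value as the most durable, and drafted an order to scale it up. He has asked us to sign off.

Hold the order and rank the polymers by when each ratio peaks. With this label and backbone, the ratio begins at a water-like 0.61 or so, rises to around 0.67–0.69 during degradation, and can then sink partway back. His small twelve-hour change could therefore belong to the fastest polymer, already past its maximum. He should plot every reading minus its intact baseline, check against enzyme-free controls, and extend any run still climbing. The latest peak indicates the slowest degradation, though not its completion. Parallel light scattering should confirm the choice.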